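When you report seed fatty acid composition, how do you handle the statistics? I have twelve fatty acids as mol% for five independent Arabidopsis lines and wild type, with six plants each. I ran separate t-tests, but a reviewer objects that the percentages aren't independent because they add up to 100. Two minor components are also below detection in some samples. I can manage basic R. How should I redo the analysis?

The reviewer is right, so analyse log-ratios and keep mol% for presentation.

First replace the non-detects using multRepl in zCompositions, supplying detection limits in mol%. If either minor component is missing from many samples, drop it or pool it with a related fatty acid.

Next take centred log-ratios with clr in compositions, and test genotype overall using adonis2 in vegan with Euclidean distance. For each transformed fatty acid, fit lm(value ~ genotype), compare lines with wild type using emmeans, and apply Benjamini-Hochberg correction across all comparisons. Plants are your replicates, so average any repeat injections.

These tests show changes relative to the geometric mean, so a specific hypothesis is better tested as a log product-to-substrate ratio. Finally, rerun without the two minor components to confirm that your conclusions hold.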